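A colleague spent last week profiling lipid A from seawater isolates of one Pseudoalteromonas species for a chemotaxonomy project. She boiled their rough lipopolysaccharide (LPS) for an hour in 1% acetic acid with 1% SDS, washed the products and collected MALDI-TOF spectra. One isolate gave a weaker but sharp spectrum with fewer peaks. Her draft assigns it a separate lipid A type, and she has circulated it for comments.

These peaks come from molecules that the acid managed to free, while lipid A still attached to its core contributes little. A simpler spectrum could thus reflect either simpler lipid A or partial release. Members of one species can differ severalfold in the treatment they require, although too little is known to say how commonly.

I would hold the assignment until every isolate has been checked. Rough LPS lacks a ladder, so follow its intact band on silver-stained SDS-PAGE. Load equal amounts before and after boiling, a one-tenth untreated load, and a known cleaving control. Anything fainter than the one-tenth band is roughly 90% cleaved or better.

If the band remains, double the acid and SDS, then double them again if required, testing hourly over four hours of boiling. Use the gentlest successful setting for that isolate alone. Then compare its spectrum with one from fresh LPS boiled in 1 M acetic acid for 1.5 to 4 hours. Before claiming a new type, also give an easily cleaved isolate the stronger treatment to reveal any phosphate or acyl losses it causes.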